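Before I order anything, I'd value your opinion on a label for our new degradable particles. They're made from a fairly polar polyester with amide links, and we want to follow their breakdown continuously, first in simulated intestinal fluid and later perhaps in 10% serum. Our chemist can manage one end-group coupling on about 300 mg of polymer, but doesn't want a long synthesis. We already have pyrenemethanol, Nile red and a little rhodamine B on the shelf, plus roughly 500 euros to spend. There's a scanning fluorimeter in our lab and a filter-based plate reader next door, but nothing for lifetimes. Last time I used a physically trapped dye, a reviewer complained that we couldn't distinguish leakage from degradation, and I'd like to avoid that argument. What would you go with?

I'd buy BODIPY FL, attach it through an amide bond, and load it heavily enough to self-quench in the particles. Breakdown then gives a rising signal that is largely insensitive to pH and suits ordinary fluorescein filters, around 485/520 nm. Choose the amine derivative for acid chain ends, or the NHS ester for amine ends. About 10 mg should fit your budget, but get a quote.

Start with 100 mg of polymer, which at 10 kDa needs roughly 4 to 5 mg of dye. For acid ends, use about 1.5 equivalents each of EDC and HOBt with a little DIPEA in dry DMF, overnight in the dark. Precipitate until the washes are clear, then confirm by SEC or TLC that no free dye remains. Aim for 1 to 2% dye by weight, and compare particles containing 25, 50 and 100% labelled polymer. I'd want at least fivefold brightening on complete enzymatic digestion.

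Of your shelf dyes, Nile red would revive the leakage argument. Pyrenemethanol on the chain ends could work in water on your scanning fluorimeter. In polar poly(ester amide) particles, its III/I ratio can start water-like and rise on degradation, then partly fall back before breakdown finishes, so you compare rates by time to the peak. You'd need to confirm the response with a digest (2 mM NaOH, 24 hours, 37 °C). The rise is only about 10%, though, and bile salts or serum could swamp it, so it isn't my choice for your media.

Rhodamine B is the cheap alternative if you only have hydroxyl ends, though esterases may clip off the resulting ester. Avoid coupling it to a primary amine, which gives a nonfluorescent ring-closed form. If self-quenching proves too weak, as it may with long chains, label a second portion with a rhodamine acceptor and blend the two for FRET. That costs another coupling but gives you a ratio.

For the reviewer, show a flat enzyme-free trace and falling molar mass by SEC at three or four time points, since brightening alone could reflect swelling or disassembly. Bile salts and albumin can both alter brightness, so measure intact and fully digested standards in each medium. Use sealed black plates at 37 °C and set the gain on the digest so that your endpoint stays on scale.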